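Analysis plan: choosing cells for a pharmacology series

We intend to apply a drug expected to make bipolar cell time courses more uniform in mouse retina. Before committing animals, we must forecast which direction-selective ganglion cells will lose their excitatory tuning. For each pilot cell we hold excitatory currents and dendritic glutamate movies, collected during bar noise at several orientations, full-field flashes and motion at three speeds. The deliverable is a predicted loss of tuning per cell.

Forecasts will rest on space-time maps of individual inputs. Ranking cells by tilt in their current maps would capture only kinetic gradients. Differences in field size, orientation or surround can supply nearly as much selectivity with identical kinetics, yet leave no distinctive mark once overlapping inputs are pooled. Tuning could therefore survive a drug that worked perfectly.

1. We will determine each cell's preferred direction and draw terminal-sized regions, because merging inflates width. Inputs already tuned to motion will be modeled separately.

2. We will average each region's responses after bar onset, by position, in 20 ms bins. Where split halves disagree, more data will be needed, using independent black or white 20 µm bars updated every 20–200 ms as pilot responses dictate.

3. Bars perpendicular to the preferred axis will supply central kinetics, half-maximum width at peak response, and surround strength, extent and timing from the flanks. Other orientations will supply elongation.

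4. Each property will be regressed on position along that axis, with cells nested within animals.

5. We will check gradients against flashes and motion. Toward the exit of preferred motion, faster inputs suggest kinetics, larger fields with unchanged flash kinetics and longer motion responses suggest size, and long axes turning parallel suggest orientation. Surround gradients may have either sign.

6. Summed input fits must predict held-out motion responses at all three speeds. Selectivity will be ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is angle from preferred.

7. The forecast will be the selectivity lost when time courses are equalized and spatial profiles retained. Equalizing each spatial property separately will identify what supports the remainder.

These spatial mechanisms are supported by modeling, and their detectability is uncertain. We will test recovery of synthetic gradients at our noise level. Forecasts cover excitation only and assume the drug spares spatial profiles.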